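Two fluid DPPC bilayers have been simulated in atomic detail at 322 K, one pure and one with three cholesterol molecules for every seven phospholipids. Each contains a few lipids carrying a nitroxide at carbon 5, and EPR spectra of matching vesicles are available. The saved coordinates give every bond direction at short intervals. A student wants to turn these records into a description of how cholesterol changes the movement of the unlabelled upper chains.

Begin with what generates the spectrum. EPR senses reorientation of the nitroxide's magnetic axis, approximately the unit cross product of its two N–C bonds. The geometrically matching host axis is the unit cross product of the two C–H bonds at the same sn-2 carbon. Call either axis u.

Thermal motion gradually erases its starting orientation. Because the magnetic interactions have second-rank angular dependence, the relevant memory is

C(t) = ⟨P2(u(0)·u(t))⟩, where P2(x) = (3x² − 1)/2.

Calculate this over all molecules of each kind and all time origins. It starts at one. A bilayer prevents complete randomisation, so it falls to a plateau S², the squared order parameter. Check that yours gets there.

The decaying part therefore has amplitude 1 − S². Allowing a fast and a slow process gives the function to fit:

C(t) = S² + (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)].

Subtracting the plateau, dividing by the amplitude and integrating over time yields

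τeff = wτ1 + (1 − w)τ2.

Crucially, S does not determine τeff. For diffusion in a narrow cone of half-angle θ, order depends only on θ, whereas time scales as θ²/D. Holding the diffusion coefficient D fixed makes increased order imply faster relaxation. If D also falls, the effects can cancel. Expect roughly this in simulated fluid DPPC, where cholesterol orders the upper chain strongly while barely shifting τeff.

Nothing requires the same balance for a bulky nitroxide, whose time roughly doubles, although the molecular reason is unproven. It follows that you must fit both quantities for both species at every composition and temperature, without carrying over a probe-to-host factor.

Finally, calculate spectra from the trajectories, adding probes until the shapes converge, and compare them with experiment. This tests the label alone. The host cancellation is empirical, is not found consistently across laboratories and does not cover the gel phase, so check it with NMR relaxation.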